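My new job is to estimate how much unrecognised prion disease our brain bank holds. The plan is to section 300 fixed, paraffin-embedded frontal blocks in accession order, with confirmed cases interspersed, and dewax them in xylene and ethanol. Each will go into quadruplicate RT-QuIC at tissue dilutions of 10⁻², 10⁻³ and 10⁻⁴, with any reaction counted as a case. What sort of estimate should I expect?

Most people would fear inhibition from so much brain, but these sections will be dewaxed, and such material amplifies even at 10⁻², probably because the solvents extract inhibitors.

What bothers me is that each specimen gets many chances to be called positive. When the thing sought is rare, even occasional false signals can outnumber the real ones, and every added chance lets more in.

Here each brain gets twelve wells, eight at concentrations where negative fixed tissue can react. The reason is unknown and laboratories differ, so I can't predict our rate. Blocks cut after a confirmed case may also pick up its prions. I should expect any such errors to inflate the estimate, perhaps suggesting a hidden burden of disease that doesn't exist. Repeating the plate won't settle it, because random reactions may fade but carry-over can return even in fresh homogenate.

I'll change the plan so that every block is defaced with one new blade and sampled with a second. Before the survey, I'll titrate known positives and dozens of matched negatives, cleanly recutting reactive negatives. I'll then count cases only at the dilution giving the best separation, with 10⁻⁴ tissue (a 10% homogenate diluted 1:1,000) as the first candidate. Suspect blocks will be recut and retested, and brains reacting only at higher concentrations will need immunohistochemical confirmation before entering the count.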